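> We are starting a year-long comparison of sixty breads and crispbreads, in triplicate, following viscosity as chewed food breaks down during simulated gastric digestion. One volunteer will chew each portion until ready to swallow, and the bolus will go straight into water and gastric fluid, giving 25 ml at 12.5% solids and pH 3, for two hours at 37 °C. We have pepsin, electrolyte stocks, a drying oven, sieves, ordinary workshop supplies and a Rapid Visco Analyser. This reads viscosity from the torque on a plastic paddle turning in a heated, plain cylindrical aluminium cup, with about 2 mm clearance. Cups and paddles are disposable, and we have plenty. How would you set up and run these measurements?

The easy thing would be to drop in the bolus and record torque, so let's see whether that holds up. Acid can attack aluminium, but two hours at pH 3 in a disposable cup should do little. Salivary amylase thins starch, but it is largely inactivated at that pH. Chewing will vary, though one volunteer and triplicates handle that reasonably.

The sample itself bothers me more. This instrument was designed for flour and starch slurries, which fill the gap and are sheared between paddle and wall. Chewed bread is a lump glued together with saliva, sitting in thin liquid. Could it jam the 2 mm gap? An occasional kernel might, but chewed, wet fragments are mostly soft, and spikes would be obvious. Sieving or blending would also remove the structure whose breakdown you want to follow.

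But what makes that lump break down at all? The wall is smooth and the liquid offers little drag, so the bolus could simply lodge on the paddle and ride around intact. You would get a smooth, perhaps repeatable curve that mostly describes a rotating lump. Worse, cohesive soft breads might do this while crispbreads disperse, producing a convincing false difference. Faster stirring wouldn't necessarily help, since the lump can travel with the paddle. It needs something stationary to catch against.

The cups are soft and plentiful, so we can provide that. I would press three or four vertical ribs into each wall, about 1 mm deep, using a simple jig so that every cup matches and the paddle clears. That changes the calibration, so the readings become comparative apparent viscosities.

I think riding is a substantial risk, though I can't be certain those ribs will suffice. Try your doughiest bread and coarsest crispbread in plain and ribbed cups first, stopping at intervals to look, and adjust the ribs until the boluses disperse without jamming. Then fix that geometry for the year and run intact boluses in fresh ribbed cups, at 12.5% solids by oven dry weight, 37 °C and one moderate speed, around 120 rpm, for the full two hours.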